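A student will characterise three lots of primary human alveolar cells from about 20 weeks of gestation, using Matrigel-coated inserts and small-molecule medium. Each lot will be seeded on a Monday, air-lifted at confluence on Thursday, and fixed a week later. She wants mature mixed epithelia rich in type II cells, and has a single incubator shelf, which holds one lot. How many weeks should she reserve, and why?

Model answer. The obvious calculation, ten days per lot, assumes that growth is finished once the available surface is full. Yet one cell type can go on increasing after that point. If it increases best under the starting conditions, a timetable that moves straight to maturation saves days at the expense of those cells.

Thursday's monolayer will consist largely of type I-like cells. The type II population develops over it later, possibly relying on it as a niche. Her planned timetable would thus deliver three cultures with reduced type II numbers, and their agreement might persuade her that this was all the cells could do.

HTII-280+ cells build up better in submerged culture than after a lift at confluence, so each lot needs 7–14 days submerged, followed by 7–14 days in air to mature its junctions and surfactant production. She should plan to lift on day 14 and fix on day 21, which makes nine weeks for three lots. Seven days of each is a workable minimum, making six weeks. As the timings are not widely confirmed, each lot should include spare submerged inserts for HTII-280 staining on days 3, 7, 14 and 21, so that she can see where its numbers level off.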